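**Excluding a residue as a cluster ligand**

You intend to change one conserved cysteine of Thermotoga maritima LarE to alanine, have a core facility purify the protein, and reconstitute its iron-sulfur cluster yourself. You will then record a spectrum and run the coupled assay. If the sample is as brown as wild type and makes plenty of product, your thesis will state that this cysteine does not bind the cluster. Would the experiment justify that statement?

**Problem:** The usual test treats a healthy reconstituted variant as evidence against a ligand, but real LarE ligands pass that test. With any one of the three replaced, the reconstituted protein has almost wild-type absorbance at 410 nm and roughly two-thirds of the assay signal. Your plan cannot exclude the residue.

**Likely cause:** Reconstitution probably fills poorly occupied sites, though nonspecific iron-sulfur material could also supply the color.

**Fix:**

1. Have the facility purify wild type and variant identically, with equal time in air, and read A410/A280 at once at 100 μM. Expect about half the wild-type ratio if a ligand is missing, although that drop alone is not proof.
2. Reconstitute and desalt the proteins in parallel, and scan again.
3. Keep them anoxic and assay against a no-enzyme blank and serially diluted wild type, because signal is not proportional to enzyme amount.
4. If the variant works, build the three pairwise doubles and the triple of the suspected site. Check the triple's folding and reconstituted spectrum as your candidate negative control.

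Base the thesis statement on the early spectra together with whether activity falls progressively as substitutions are combined.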